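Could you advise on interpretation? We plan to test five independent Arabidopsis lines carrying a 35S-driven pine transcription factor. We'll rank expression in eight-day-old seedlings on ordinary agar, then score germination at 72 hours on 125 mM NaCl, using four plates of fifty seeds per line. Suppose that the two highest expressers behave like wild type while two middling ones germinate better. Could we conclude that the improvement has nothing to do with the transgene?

Not from those measurements. Your argument would rest on a mismatch between expression and performance, but you'd have recorded them under different conditions. Because stress can reset both promoter activity and RNA stability, the leaders before a treatment needn't be the leaders during it.

A line with strong 35S expression on ordinary agar can lose much of that transcript on salt. If your top two did so, perhaps because of where they inserted, the middling pair could be the highest expressers when it counts. You would then be throwing out a real tolerance effect as an artefact. The evidence for salt-induced loss is narrow, so I can't tell you that this will happen.

Sow all five lines and wild type on control and 125 mM plates, and collect at least three independent pools from each at 48–72 hours. Calculate ΔCt by subtracting the mean Ct of salt-stable references from the transgene Ct. For each line, 2^−(ΔCt on salt − ΔCt on control) gives the fraction retained, which you should weigh against the scatter among pools. Then rank by ΔCt on salt, lowest first. If the transgene is protective in proportion to its level, germination should follow this new order. Use that ranking to choose lines for further work, and report their retention with the germination scores.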